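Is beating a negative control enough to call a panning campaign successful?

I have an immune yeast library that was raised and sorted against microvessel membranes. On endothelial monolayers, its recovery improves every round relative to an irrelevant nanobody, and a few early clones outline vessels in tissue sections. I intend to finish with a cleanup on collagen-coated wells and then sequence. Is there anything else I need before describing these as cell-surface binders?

Best answer: Recovery from a monolayer counts yeast attached to extracellular matrix together with yeast attached to cells. Since microvessel membranes can contain matrix, the former may be your larger group. An irrelevant nanobody binds neither, so it cannot separate them. Your sections cannot settle it either, because basement membrane follows the vessels.

A final collagen cleanup would probably miss most matrix binders. Restart from the sorted library and put your endothelial cells' own matrix ahead of the cells in each round, from the very first.

To make it, keep near-confluent cultures in a tolerated level of 500 kDa dextran sulfate for 4–6 days. Treat briefly with 0.5% Triton X-100 plus 20 mM ammonium hydroxide, rinse extensively, and check that matrix is left. Using blocked plates at 4°C, pan for two hours on matrix, then pan whatever stays unbound on live cells.

Plate the bound yeast from each and compare the fractions of input recovered. Keep going until cells win by a wide margin and the pool still beats your control. The benefit for nanobodies is inferred, so confirm that your soluble clones stain living cells.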